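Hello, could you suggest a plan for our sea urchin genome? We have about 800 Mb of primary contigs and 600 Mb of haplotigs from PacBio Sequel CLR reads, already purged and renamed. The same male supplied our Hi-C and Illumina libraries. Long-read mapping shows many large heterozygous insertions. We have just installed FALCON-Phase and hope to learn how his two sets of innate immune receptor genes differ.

Most people would run the defaults and compare the two pseudohaplotypes. However, default placement drops unaligned haplotig ends, potentially including your receptors, and pseudohaplotypes duplicate primary sequence where haplotigs are missing.

Before mincing, modify the placement script so every placed haplotig runs from zero to its complete length, with its alignment supplying the location. Use Merqury on your input and then on the combined phases, expecting almost no additional missing heterozygous k-mers. Compare receptors by aligning the unzip-style haplotigs to your phased primaries. Retention doesn't establish correct placement, so verify candidate differences with depth and spanning reads.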